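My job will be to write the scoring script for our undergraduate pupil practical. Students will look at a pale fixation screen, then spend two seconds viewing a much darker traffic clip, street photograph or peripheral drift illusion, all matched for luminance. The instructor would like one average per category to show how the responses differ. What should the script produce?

The illusions catch my eye, coming briefly after a brighter screen. Pupils constrict to them within the first second and then reopen, while the other categories keep dilating. One average hides that, and starting late loses most of it.

I'll plot baseline-subtracted traces from onset and preset three outputs: the 400 to 650 ms slope, checked on pilot runs, a late mean and an overall mean. Negative slopes will flag constriction. Since contrast could be responsible, I'll leave perception out of the conclusion unless we add matched controls and motion ratings.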